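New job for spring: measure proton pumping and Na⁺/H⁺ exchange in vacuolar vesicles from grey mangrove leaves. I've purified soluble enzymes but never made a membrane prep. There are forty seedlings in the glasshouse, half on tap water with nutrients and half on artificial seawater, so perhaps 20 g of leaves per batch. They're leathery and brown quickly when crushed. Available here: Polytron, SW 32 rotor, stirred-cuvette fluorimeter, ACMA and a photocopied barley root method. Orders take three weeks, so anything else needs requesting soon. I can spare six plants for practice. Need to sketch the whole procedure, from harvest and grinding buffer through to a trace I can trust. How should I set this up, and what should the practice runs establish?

I'd make sealed vesicles on a sucrose step, adapting the barley method for phenolics. Order PVPP, PVP-40, ascorbate, DTT, protease inhibitors, fatty-acid-free BSA, Bis-Tris propane (BTP), Tris-ATP (the disodium salt spoils exchange assays), potassium pyrophosphate, concanamycin A, vanadate, azide and sodium and potassium gluconates.

Rinse off salt, remove midribs and slice 20 g into 120 mL of ice-cold 250 mM sorbitol, 100 mM Tris pH 8, 5 mM EGTA, 1% PVP-40 and 0.5% BSA, with 4 g PVPP, fresh 5 mM DTT, 10 mM ascorbate and protease inhibitors. Give three 10-second Polytron bursts and filter through cheesecloth. At 4 °C, clear at 10,000 g for 15 minutes, then pellet at 100,000 g for 45.

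Resuspend with a paintbrush in 250 mM sorbitol, 10 mM BTP-MES pH 7.5 and 2 mM DTT. Layer over 25% and 35% (w/w) sucrose and spin at 100,000 g for two hours. Collect both interfaces separately, then dilute fivefold, repellet and snap-freeze aliquots with 10% glycerol. Tonoplast is usually in the upper, but can be dense enough in a halophyte to reach the lower. Mangrove may go either way, so assay both and the gradient pellet.

Assay 50 µg in 2 mL resuspension buffer with 50 mM KCl, 1 µM ACMA and 1.5 mM ATP at 25 °C (excitation 415 nm, emission 485 nm). Start with 3 mM magnesium sulfate. At the plateau, stop the pump with 100 nM concanamycin, record the leak, then add 10 to 100 mM sodium gluconate. Exchange is the initial recovery rate above an equiosmolar sorbitol control, and potassium tests selectivity. Finish with 10 mM ammonium chloride, which should restore fluorescence.

I'd practise on three pairs of plants, one per treatment. The first should establish extraction without browning (otherwise, more buffer and PVPP). The second should locate the active band in each treatment, with pumping blocked by concanamycin but barely by vanadate or azide. For this, spin a continuous 20 to 45% gradient overnight, assay twelve fractions and the load layer, read their sucrose by refractometer (borrow or order one), and set your steps either side of the peak. The third should establish protein linearity, repeatability and freezing survival. If ATP gives nothing, a quench with 0.3 mM pyrophosphate shows that the vesicles are sealed and points to a damaged ATPase.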